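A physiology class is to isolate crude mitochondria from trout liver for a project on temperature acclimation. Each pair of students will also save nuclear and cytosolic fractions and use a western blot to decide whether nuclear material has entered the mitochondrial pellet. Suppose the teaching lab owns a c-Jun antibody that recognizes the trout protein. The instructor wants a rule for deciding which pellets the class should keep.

**1. Most people would first probe for c-Jun and discard any positive pellet. What is wrong with that rule?**

It assumes that a transcription factor is absent from mitochondria. In some cultured human cells, including HepG2, c-Jun and Jun-D reside in mitochondria and bind their DNA. Both appear in mitochondrial fractions that have no detectable histone H3, so the rule rejects good material. That knowledge comes from human cultures. For trout liver, assume neither that Jun is mitochondrial nor that it is a safe nuclear marker.

**2. What should the students probe for, and how?**

They should judge nuclear contamination with histone H3, which is the most important change. H3 is plentiful in chromatin, whereas mitochondrial DNA is not packaged in histones. It therefore follows chromatin carryover, although it misses leakage of soluble nuclear proteins. VDAC1 identifies the mitochondrial fraction.

Obtain antibodies that recognize both trout proteins. Measure the protein in each fraction and load equal amounts of nuclear, cytosolic and mitochondrial material, up to 21 µg per lane. Separate by 10% SDS-PAGE, keeping the small histone from running off the gel, and transfer to PVDF. Begin with anti-H3 at 1:5,000 and anti-VDAC1 at 1:1,000. A good separation puts H3 only in the nuclear lane and VDAC1 only in the mitochondrial lane.

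**3. Suppose pellets A and B both contain VDAC1 and c-Jun, but only B contains H3. What should happen to each?**

Look first for strong H3 bands in the matching nuclear lanes, because a blank means little unless detection works. With those present, A passes, and its c-Jun band is no reason to reject it. B carries chromatin, and the first thing to try is a respin or a fresh preparation with gentler homogenization. Keep A for the acclimation project, and hold B back until a repeat blot shows no H3.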